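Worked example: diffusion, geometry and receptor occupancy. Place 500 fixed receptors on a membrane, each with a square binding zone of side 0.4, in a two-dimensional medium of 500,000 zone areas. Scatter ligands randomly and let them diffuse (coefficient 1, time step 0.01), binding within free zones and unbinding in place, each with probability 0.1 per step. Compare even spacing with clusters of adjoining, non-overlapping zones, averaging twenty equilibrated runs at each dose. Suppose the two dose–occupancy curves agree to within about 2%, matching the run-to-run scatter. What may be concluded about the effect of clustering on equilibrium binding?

The first thing I'd check is whether the layouts differ in anything besides arrangement. Both have 500 receptors with the same binding rules, and because the zones don't overlap, both offer the same capture area, 0.1% of the medium. Ligand depletion is therefore small and matched. Any bias from the order of binding and unbinding within a time step applies to each receptor alike, so it really does cancel.

You might worry that binding is so reaction-limited that geometry never gets a chance to matter. A ligand moves about 0.14 per axis per step, so it stays in a zone for a few steps, with a 10% chance of binding at each. Reaction and escape thus occur on comparable timescales, and rebinding within a cluster should be appreciable. More fundamentally, their ratio cannot change the equilibrium. Neighbouring receptors compete for arriving ligands and recapture departing ones, slowing overall capture and escape by the same factor. Since ligands unbind in place and diffuse without bias, detailed balance holds, and the free concentration at equilibrium is uniform, inside clusters as well as outside.

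Each receptor therefore sees the same concentration in either layout. With equal binding and unbinding probabilities, half occupancy should come at roughly one free ligand per zone area. Clusters may take longer to get there, but your runs are equilibrated.

You may conclude that clustering has no detectable effect on equilibrium occupancy in this model, to about 2% over the doses tested, and that exact agreement is what theory predicts. Slower diffusion would not change that. The conclusion covers independent receptors with non-overlapping zones, and leaves room for clustering to affect kinetics, fluctuations, or systems with cooperativity or ligand consumption.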